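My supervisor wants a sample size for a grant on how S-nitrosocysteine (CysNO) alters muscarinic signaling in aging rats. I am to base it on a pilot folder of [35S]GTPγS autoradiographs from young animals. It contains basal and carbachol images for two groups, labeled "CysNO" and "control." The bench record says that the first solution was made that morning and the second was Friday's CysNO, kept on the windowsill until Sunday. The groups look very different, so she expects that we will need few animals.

The pilot's "control" is CysNO that spent two days in light and air. Such a solution can nearly wipe out receptor-stimulated binding in brain sections, while fresh donor enhances the muscarinic response. The gap between these groups could be mostly inhibition of the control, and a sample size built on it would be too small.

I cannot correct for that on paper, because the aging effect has only been described qualitatively and the responsible species is unknown. I need a new pilot with untreated, pH-matched vehicle, fresh-donor and aged-donor sections, each with its own basal reading. I will include adenosine A1, which fresh donor barely affects, and a lysophosphatidic acid response. If the old solution suppresses everything, it is no negative control.

My effect estimate will be 100 × (fresh agonist − fresh basal) / (untreated agonist − untreated basal). Its distance from 100 and its variation between animals will go into the power calculation. Before the grant claims specificity, I also want reversal by 1 mM glutathione during labeling and agreement with fresh S-nitrosoglutathione.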